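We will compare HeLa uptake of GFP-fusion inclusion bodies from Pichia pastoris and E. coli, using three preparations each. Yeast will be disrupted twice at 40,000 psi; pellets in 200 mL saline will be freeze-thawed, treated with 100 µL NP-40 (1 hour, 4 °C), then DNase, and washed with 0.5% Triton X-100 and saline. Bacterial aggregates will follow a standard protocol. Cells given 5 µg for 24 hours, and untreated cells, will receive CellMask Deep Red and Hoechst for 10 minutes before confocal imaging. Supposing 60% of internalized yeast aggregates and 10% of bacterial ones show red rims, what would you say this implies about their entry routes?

A red rim suggests a wrapping of host membrane only if the dye can reach it and the particle has no stainable coat of its own. CellMask is an amphipathic dye and cannot distinguish HeLa lipid from yeast lipid.

Disruption at 40,000 psi mixes aggregates with yeast membranes and wall fragments, which can pellet together. Freeze-thawing and DNase remove neither. The NP-40 amounts to only 0.05%, or about 0.1 g even if added neat. That is modestly above its critical micelle concentration and enough to dissolve only tens of milligrams of lipid, roughly. The 0.5% Triton wash is stronger, but sterol- and sphingolipid-rich yeast membranes resist such detergents, especially when cold, and walls remain insoluble. E. coli lacks these membranes and is purified differently. A coat on about half the yeast particles could account for the entire gap. That is plausible here and would recur in all three preparations. Untreated cells contain no aggregates and cannot reveal it.

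The staining time also matters. In ten minutes on live cells, CellMask labels mainly surfaces exposed to the medium, and should barely reach compartments sealed hours earlier. A particle in a true endosome can therefore lack a rim. Conversely, a brightly rimmed particle may be sitting in an open surface pocket or have only just entered. The same access limit applies to a yeast coat, so some apparently internalized particles may be outside, unless fixation or membrane damage has let dye in.

The 60% versus 10% result would therefore not establish different entry routes. Differences in carried-over lipid and surface exposure are the likelier explanation, and rimless bacterial aggregates need not have crossed directly into the cytosol. Both preparations should first be stained without cells, where rims would demonstrate carryover. Internalization can then be checked with anti-GFP staining of unpermeabilized cells, and routes compared using host-expressed membrane or endosomal markers together with uptake inhibition.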